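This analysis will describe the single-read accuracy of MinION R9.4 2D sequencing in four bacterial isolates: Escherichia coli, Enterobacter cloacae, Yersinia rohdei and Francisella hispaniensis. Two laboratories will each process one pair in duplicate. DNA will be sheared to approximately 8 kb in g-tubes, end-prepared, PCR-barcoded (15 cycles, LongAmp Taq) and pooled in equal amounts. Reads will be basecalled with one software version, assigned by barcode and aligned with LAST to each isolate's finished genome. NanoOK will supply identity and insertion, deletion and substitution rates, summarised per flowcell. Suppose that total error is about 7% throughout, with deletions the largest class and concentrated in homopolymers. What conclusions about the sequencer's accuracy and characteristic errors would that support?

The result would support a single-read accuracy of about 93% for aligned R9.4 2D reads with this basecaller, with underestimation of homopolymer length as a characteristic error. Agreement among isolates, duplicates and laboratories would show that this performance is reproducible across the genomes tested.

The measured error includes anything introduced during PCR barcoding, but that contribution is small. At roughly one error per 10,000 bases per cycle, 15 cycles would add around 0.15% at most, compared with the 7% observed. Polymerase slippage is also too infrequent in the short homopolymers typical of bacterial genomes to explain the deletions. Finished references should contribute even less error.

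The deletion pattern follows from how the pore reads DNA. The current changes little while a run of identical bases passes through, so the basecaller has difficulty counting them and tends to call too few. Both strands of a 2D read share this difficulty. We will therefore report the rates as properties of the sequencing and basecalling system, and expect homopolymer deletions to be the errors most likely to persist in a consensus.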